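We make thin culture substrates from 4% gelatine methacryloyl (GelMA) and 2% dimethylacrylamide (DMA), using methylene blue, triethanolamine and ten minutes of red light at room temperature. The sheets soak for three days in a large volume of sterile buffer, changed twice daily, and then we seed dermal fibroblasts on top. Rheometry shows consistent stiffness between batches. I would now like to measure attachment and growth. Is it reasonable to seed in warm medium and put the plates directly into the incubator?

Yes, seed warm and incubate straight away. What matters with this chemistry is whether cells are present while unreacted DMA remains. When they are mixed into the precursor, a short cure can leave them surrounded by most of the original monomer, which is much more damaging at body temperature. That calls for curing and washing near 4 °C before any warming.

Your fibroblasts arrive after three days of buffer changes, which gives a small, water-soluble molecule ample opportunity to leave a thin sheet. They miss the exposure that cooling would protect against.

Equilibrate the washed sheets in culture medium at 37 °C, add freshly harvested cells at a fixed density and leave them undisturbed to attach. At the same time point for every plate, rinse gently and count the attached cells. Follow cell number, viability and spreading over the week, with tissue culture plastic as a reference.

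Retain your room-temperature cure as well. Chilling beforehand makes some GelMA gels stiffer, so adopting it would require a fixed cooling time and fresh rheometry.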